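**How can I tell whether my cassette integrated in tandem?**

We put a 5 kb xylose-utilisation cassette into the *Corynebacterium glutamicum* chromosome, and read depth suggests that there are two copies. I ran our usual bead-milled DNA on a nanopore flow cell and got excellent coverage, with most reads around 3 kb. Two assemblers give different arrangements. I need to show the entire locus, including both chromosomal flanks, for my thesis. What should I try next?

Make fresh DNA using Zymolyase and mixed detergents, then sequence again. Two tandem copies occupy 10 kb, and milling has probably broken nearly every molecule that could span them. Changing assemblers cannot restore that length, and plain detergent lysis tends to fail on these cells.

Zymolyase is sold to digest yeast glucan, which your organism lacks. However, it is a mixture whose protease may help the detergents get through.

Take up the pellet from a 25 ml overnight culture in 2 ml containing 30 units of Zymolyase 100T, 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 1 mg/ml RNase A and 2% each of SDS, Triton X-100 and Tween-80. Hold it at 50°C for half an hour, then at 37°C for three hours. Finish with gentle phenol:chloroform:isoamyl alcohol extraction and isopropanol precipitation, using wide-bore tips.

Aim for about 20 kb, and check by gel because the recipe has not been validated across strains. Reads may be shorter, so base your conclusion on those that actually reach both flanks.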